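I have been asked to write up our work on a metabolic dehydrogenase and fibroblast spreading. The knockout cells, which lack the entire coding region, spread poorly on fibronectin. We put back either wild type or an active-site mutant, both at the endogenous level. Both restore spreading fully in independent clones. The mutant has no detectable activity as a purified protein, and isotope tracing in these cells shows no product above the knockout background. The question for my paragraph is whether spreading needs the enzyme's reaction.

Most people would compare the mutant with wild type and read the answer from that pair. Is there any reason for me to do more?

That comparison misleads when the mutant fails to rescue. An active-site substitution can also change a protein's shape or loosen its hold on a partner, even when the band looks normal, so a failure has more than one explanation. In that case I would need to disable the enzyme by an independent route, such as changing one activator contact in another domain, if it has one.

But our mutant restores spreading fully. Whatever else the substitution does, it spares everything that spreading needs, so I have no failure to explain. I only need to know that the activity is really gone. The knockout leaves no endogenous enzyme, and inactivity was checked both with pure protein and in the cells we scored.

The ordinary comparison is enough, and I will order no further constructs. I will write that the protein supports spreading and that its catalytic activity appears dispensable under these conditions.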